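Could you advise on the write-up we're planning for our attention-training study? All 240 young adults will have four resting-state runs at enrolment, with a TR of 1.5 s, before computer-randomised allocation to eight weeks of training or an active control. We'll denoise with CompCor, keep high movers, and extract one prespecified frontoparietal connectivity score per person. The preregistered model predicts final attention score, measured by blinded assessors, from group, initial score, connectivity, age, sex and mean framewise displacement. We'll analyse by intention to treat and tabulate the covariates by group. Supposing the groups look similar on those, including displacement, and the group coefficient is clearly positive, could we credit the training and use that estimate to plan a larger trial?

Head motion is the obvious worry, since CompCor leaves some artefact behind and restless participants may also have poorer attention. But the scans precede randomisation, so whatever the connectivity score contains cannot have been caused by, or have influenced, allocation. Even a score made entirely of motion would only be a less useful covariate, and much longer or cleaner scans would at best sharpen the group estimate a little. Keeping high movers preserves your sample. Contamination would matter if you interpreted the connectivity coefficient as neural, which your question does not require.

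Practice effects and regression to the mean should affect both arms, and you adjust for initial score. The active control accounts for time and contact to the extent that these are matched, while blinded assessors protect the measurement. Similar covariates are reassuring, though the causal claim rests on randomisation and would survive a chance imbalance.

Eight weeks of training does make demands on people's time, so dropout is a possible weakness. Intention to treat handles poor adherence, but it cannot recover missing final scores. Nothing you describe suggests unequal losses, and the usual participant flow report will show whether they occurred.

For planning, 120 people per arm gives a 95% interval of roughly a quarter of a standard deviation either side, somewhat narrower after adjustment. That is informative, but halving the true effect quadruples the sample needed, and an estimate carried forward because it was clearly positive risks being somewhat optimistic.

So yes, provided follow-up is reasonably complete, credit the training with improving this attention score relative to the active control, and keep the preregistered analysis unchanged. Report the adjusted difference with its confidence interval, and size the larger trial on a conservative value within that interval, or on the smallest benefit that would justify eight weeks of training.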